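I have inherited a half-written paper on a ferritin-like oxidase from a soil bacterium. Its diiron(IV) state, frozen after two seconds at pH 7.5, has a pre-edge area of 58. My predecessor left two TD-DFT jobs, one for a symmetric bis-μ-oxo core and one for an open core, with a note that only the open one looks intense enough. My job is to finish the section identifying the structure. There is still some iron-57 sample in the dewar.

I am missing a candidate. Skewing the bridges could make a closed core about four times brighter with no terminal oxo, so beating the symmetric model proves little. I will add skewed versions, but more calculated areas cannot decide this. I need that frozen sample for Mössbauer and then EXAFS. One narrow doublet and irons at least 3.2 Å apart would support an open core. Clearly different irons about 2.8–3.0 Å apart would support a skewed closed one. Until then, I can claim only strong distortion at one or both irons.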